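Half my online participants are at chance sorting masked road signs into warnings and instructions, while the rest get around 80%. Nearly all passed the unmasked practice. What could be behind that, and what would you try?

My best bet is that the signs are effectively too brief or too strongly masked for half your sample. Unmasked practice shows that they understand the categories, but not that they can see them at your timing.

Check devices first by splitting accuracy by refresh rate, browser and screen size. Durations coded in frames are less than half as long at 144 Hz as at 60 Hz, and very short ones coded in milliseconds can lose a frame. If the groups separate, measure the refresh rate at the start, calculate frames from it, preload the images, exclude phones and standardise size with a credit card calibration.

If devices don't explain it, ordinary differences in masking threshold are next, since one fixed delay can leave many people at floor. Add masked practice that starts around 200 ms and shortens, then staircase each person to about 75%.

Some may also have given up or muddled the keys. Look for very fast responses and long runs of one key, and keep the response labels on screen.

The quickest test is to rerun about 20 people with 15% easy masked trials mixed in. Passing those while failing the hard ones points to visibility, while failing both points to attention or keys. If staircasing is impractical, give everyone four delays from about 33 to 200 ms.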